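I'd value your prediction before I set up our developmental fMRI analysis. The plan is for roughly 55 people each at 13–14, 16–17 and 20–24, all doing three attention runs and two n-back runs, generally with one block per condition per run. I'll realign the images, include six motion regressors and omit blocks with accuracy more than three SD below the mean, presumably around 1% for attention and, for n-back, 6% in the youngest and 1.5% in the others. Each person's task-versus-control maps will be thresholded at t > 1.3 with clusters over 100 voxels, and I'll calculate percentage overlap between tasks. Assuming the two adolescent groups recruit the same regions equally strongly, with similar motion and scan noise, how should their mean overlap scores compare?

I'd expect the two adolescent groups to have about the same mean overlap.

The one asymmetry is that the youngest lose more n-back blocks, and less data means lower t values and smaller thresholded maps. With only two blocks per condition, could that matter? Losing one block from a simple two-condition contrast raises its variance by about half, which lowers t by roughly 18%. If exclusions are scattered, that happens to around 22% of the youngest and 6% of the 16–17-year-olds. Averaged over each group, the difference in n-back t values is therefore only about 3%.

At t > 1.3, that trims some voxels from the edges of the maps while leaving their cores intact. My rough guess is a percentage point or so of overlap, which would be hard to see against the variation between people with 55 per group. Attention exclusions are small and equal, so they add no imbalance. With recruitment, motion and noise matched, I'd keep the exclusion rule and predict similar scores.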